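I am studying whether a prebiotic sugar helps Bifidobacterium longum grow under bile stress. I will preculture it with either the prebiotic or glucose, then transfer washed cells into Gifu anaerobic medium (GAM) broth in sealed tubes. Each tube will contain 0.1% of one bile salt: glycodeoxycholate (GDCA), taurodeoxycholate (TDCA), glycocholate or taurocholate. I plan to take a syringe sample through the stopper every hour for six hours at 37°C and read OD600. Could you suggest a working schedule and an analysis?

Most people would use 0.1% across the panel, as you have, but at that level GDCA can slowly turn a GAM culture into a gel. Your needle may then draw nothing, or only an unrepresentative liquid fraction. If the two groups thickened at different rates, you could mistake the sampling error for a prebiotic effect. Blanks would not remove it, and viable counts would depend on the same faulty samples.

On the first day, prepare GDCA at 0.05%, or 0.5 g/L, so that sampling can continue for six hours. Prepare the remaining salts at 0.1%, or 1 g/L. TDCA's close chemical relationship to GDCA is no reason to cut its dose, and neither is the bile salt hydrolase activity common in bifidobacteria.

On the second day, test the handling. What little is known about this gelling comes from lactobacillus work, and its cause is unsettled, so 0.05% needs confirming with your organism. Incubate every medium uninoculated and with each kind of preculture. Tilt the tubes and draw a sample hourly for the whole six hours. If sterile medium sets, suspect the medium itself. If only cultures set, suspect acid production or bile salt hydrolysis. Lower any troublesome dose for both groups and retest it.

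On subsequent days, run independent replicates, giving each preculture its own bile-free control. Exclude any culture that starts to thicken. At each hour, compute 100 × (OD600 with bile − its blank) / (OD600 without bile − its blank), then compare the prebiotic and glucose groups within each salt. This measures relative turbidity, so add colony counts before claiming protection from killing.

To compare one salt with another, include all four at about 1 mM. For a stronger GDCA challenge, determine the minimum inhibitory concentration over about 0.1–0.75% on MRS agar after five days of anaerobic incubation, checking that your strain grows on the bile-free plates.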